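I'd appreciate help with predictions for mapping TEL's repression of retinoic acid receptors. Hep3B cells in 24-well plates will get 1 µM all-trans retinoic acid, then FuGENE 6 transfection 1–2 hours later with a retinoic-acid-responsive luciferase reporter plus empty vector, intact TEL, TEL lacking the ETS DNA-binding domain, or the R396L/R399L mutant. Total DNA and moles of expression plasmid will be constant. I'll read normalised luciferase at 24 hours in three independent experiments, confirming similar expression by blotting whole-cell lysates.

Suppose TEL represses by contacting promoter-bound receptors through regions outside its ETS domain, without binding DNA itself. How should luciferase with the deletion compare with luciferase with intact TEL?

On the stated model, the deletion retains its receptor-binding surfaces, so it should repress normally provided that it reaches the promoter. However, TEL's ETS region also supports nuclear localisation, and removing it is expected to leave much of the protein cytoplasmic.

Passive entry is unlikely to compensate. The deleted monomer is roughly 40–45 kDa, near the size at which diffusion through nuclear pores becomes slow, but its retained pointed domain drives oligomerisation into assemblies of roughly 90 kDa upwards. TEL also undergoes active export. Endogenous TEL could carry some mutant in, but would probably be outnumbered perhaps tenfold or more in transfected cells. Overexpression may leave enough nuclear protein for partial repression, although a severalfold nuclear shortfall would matter unless the receptors were already saturated. Whole-cell blots would look equal throughout.

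Luciferase should therefore be higher with the deletion than with intact TEL, probably approaching the empty-vector level, even though repression requires no DNA binding. R396L/R399L may also mislocalise, so it is not a secure cross-check. Localisation should be checked by immunofluorescence or fractionation, and both mutants retested with an added SV40 nuclear localisation signal. Under the model, restoring nuclear levels should restore repression.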